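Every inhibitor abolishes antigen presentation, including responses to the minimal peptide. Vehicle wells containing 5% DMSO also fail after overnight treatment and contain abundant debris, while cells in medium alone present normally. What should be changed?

Cut the DMSO to 0.1% or less. Overnight exposure to 5% is toxic, and the debris and failed vehicle wells point to dead presenting cells. That also explains losing the minimal peptide response, so this run says nothing about the inhibitors yet.

1. Make stocks at 1,000 times the working concentration where solubility allows, such as 10 mM for 10 µM. Check the dilution arithmetic if 5% was unintended, and use water for soluble drugs such as chloroquine diphosphate.
2. Predilute in warm medium so that cells never meet neat DMSO, and match the final solvent concentration across wells.
3. Using fresh cells, test 0, 0.1, 0.25 and 0.5% DMSO overnight. Accept only levels where viability, cell recovery and presentation match medium alone.
4. Titrate each inhibitor in threefold steps. Proteasome inhibitors and brefeldin A can themselves kill overnight, so try a 30 to 60 minute pretreatment followed by four to six hours with antigen.
5. Wash thoroughly before adding T cells, and include a subsaturating minimal peptide control at every drug dose, since excess peptide can hide partial damage.

A usable dose reduces presentation of processed antigen while sparing viability and the peptide response. Before calling that a processing block, stain for the restricting MHC-I allele with drug and vehicle, since chloroquine can lower HLA-A2 on monocyte-derived DCs even when the peptide response looks normal. If healthy cells still fail with peptide, suspect drug carryover to the T cells, and lightly fix, quench and wash the presenting cells before coculture.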